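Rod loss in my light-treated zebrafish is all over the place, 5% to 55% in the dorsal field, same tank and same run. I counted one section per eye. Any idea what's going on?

The likeliest problem is having only one section per eye. Light lesions are patchy and have steep edges, so a slightly nasal, temporal or oblique cut can pass through the centre in one fish and graze the edge in another. Fish do vary too, but you can't yet separate that from sampling.

The quickest test is to return to your two lowest and two highest eyes and count four or five sections from each, about 50 µm apart, around the optic nerve. Count blind, in fixed bins from nerve to dorsal margin. If sections within an eye span much of your range, it's sampling, and averaging three to five per eye should tighten things. If each eye is consistent, check its fellow if you have it. Agreement between them points to real differences among fish.

In that case, I'd suspect unequal light dose. Fish shade one another and shelter near the bottom, corners or airstone. Use fewer per tank or individual clear compartments, light from several sides, and check intensity and temperature where they actually swim. Pigmentation, age and previous lighting also affect susceptibility, so use siblings of similar size from the same rack position, with identical dark adaptation.

While recounting, check what you're calling a rod. Debris can retain opsin or reporter signal and make a badly damaged retina look spared. Count DAPI-stained rod nuclei per 100 µm against the same region in controls. Timing matters as well, because early on some dying rods are still present, and by about a week replacements begin to confuse the count. Around three to four days after light onset is a sensible starting point.

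If the spread survives all this, use flatmounts to measure the whole lesion and allow perhaps eight to ten fish per group, refining that from your observed variance. Treat each fish as one replicate and keep the low responders in, since dropping them would exaggerate the damage.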